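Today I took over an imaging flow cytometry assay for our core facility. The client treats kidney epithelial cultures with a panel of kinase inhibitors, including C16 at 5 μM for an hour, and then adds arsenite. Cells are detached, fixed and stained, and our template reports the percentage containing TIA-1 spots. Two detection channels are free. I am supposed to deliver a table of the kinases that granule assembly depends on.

Each spot arises when mRNA released from polysomes gathers with proteins, apparently because too few binding proteins are available to keep it dissolved. A drug could erase spots by bringing more of those proteins out of the nucleus. C16 and actinomycin D both move HuR and TIA-1 this way, and the client's C16 schedule can wipe out most granules with no fall in eIF2α phosphorylation. Arsenite's reliance on HRI offers no protection, and our template would simply list PKR as required.

1. Above all, I need HuR and a nuclear stain in the free channels. For vehicle and each drug, with and without arsenite, I will divide mean HuR in the nuclear mask by that in the cytoplasmic mask. A ratio below vehicle flags relocation.
2. I will replace TIA-1, whose background shifts, with antibody staining of YB-1. Overexpressing YB-1 would itself suppress granules. My score will be total spot area × (mean spot intensity − surrounding cytoplasmic intensity).
3. I will request several doses and pretreatment lengths and plot score against ratio. I cannot assume that less C16 avoids the problem.
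4. I will measure phospho-eIF2α. If it stays high as spots vanish, the block is downstream or parallel.
5. Flagged drugs will be retested with 2.5 μg/ml puromycin plus 10 μM VER-155008, then washed out under continued stress. For C16, I expect spots and nuclear HuR to return in about an hour.
6. Testing nuclear dependence needs coverslips. I will give 1 μM cytochalasin D for an hour, spin them inverted at 8,000 × g for 25 minutes at 34°C, wash, and rest them for an hour before drug and stress. Suppression only in neighbors that kept their nuclei would show dependence, which is established only for actinomycin D.

HuR is a correlate drawn from a single cell line, and C16 might also change phosphorylation of RNA-binding proteins. My table will mark flagged kinases as unresolved until genetic depletion, or inhibition that leaves HuR in place, confirms them.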